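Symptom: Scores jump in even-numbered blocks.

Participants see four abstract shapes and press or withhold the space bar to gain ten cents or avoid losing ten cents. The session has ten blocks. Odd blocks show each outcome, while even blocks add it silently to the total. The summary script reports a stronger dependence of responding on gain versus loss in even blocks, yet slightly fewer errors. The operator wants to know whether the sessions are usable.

Keep the sessions, and split accuracy into all four conditions for each block type. Pavlovian bias should be expected to rise when feedback is withheld, and an increase approaching half is plausible. Participants hold back mostly on loss shapes. If correct withholding gains more than correct pressing loses, errors fall while bias grows, so the error total cannot diagnose this.

Recalculate each block's score as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Look for steady go-to-win, poorer go-to-avoid, slightly better nogo-to-win and clearly better nogo-to-avoid.

Because even blocks come later on average, cross action, valence, block type and centered block number in a mixed model. Include a participant random slope for action × valence × block type if estimable. Also compare each silent block with its neighbors, and repeat the fit with logistic regression on single trials. These checks matter because the effect has limited evidence behind it.

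Report a surviving increase without assigning a cause. Both a weaker sense of control and general caution, with go-to-win stuck near ceiling, can produce it.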